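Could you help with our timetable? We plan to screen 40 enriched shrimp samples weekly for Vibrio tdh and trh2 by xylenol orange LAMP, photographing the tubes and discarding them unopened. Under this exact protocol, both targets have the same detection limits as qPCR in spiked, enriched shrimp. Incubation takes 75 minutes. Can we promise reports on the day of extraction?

Most people would worry about product carrying over between weekly runs, but leaving the tubes closed removes the main route.

More relevant to your timetable is that colour reports amplification indirectly, and indirect signals lose positives that can't complete the intervening step. A weak primer set can make DNA in food extract without making enough acid to turn the dye, even if it looks fine on purified DNA. Negatives for such targets need a second assay, which would delay reporting.

That failure would appear as a poorer colour detection limit in spiked food. Both your targets match qPCR in the very matrix and protocol you'll use, so they need no routine confirmation. Run your normal controls, read the colours and report the same day.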